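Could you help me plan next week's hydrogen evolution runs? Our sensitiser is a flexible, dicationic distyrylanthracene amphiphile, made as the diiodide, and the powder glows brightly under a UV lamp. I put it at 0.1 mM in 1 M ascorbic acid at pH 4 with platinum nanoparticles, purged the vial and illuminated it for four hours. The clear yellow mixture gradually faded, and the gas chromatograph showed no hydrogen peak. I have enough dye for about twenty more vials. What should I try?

Spend those vials on getting the dye to aggregate. A dye like this becomes emissive and reactive when packing restricts its motion, and your clear, fading mixture suggests that it has dissolved. Molar ascorbate might seem salty enough to force assembly, but anion identity can matter more than ionic strength. Excess ascorbate probably displaces the iodide you started with. Added iodide pairs with the headgroups and becomes part of the aggregate, whereas chloride, bromide and nitrate do this poorly. Platinum can still make hydrogen in its presence.

1. Titrate sodium iodide into the dye in your actual ascorbic acid solution. Follow the fluorescence quantum yield, find where it rises and levels off, and confirm particles by microscopy. Repeat this whenever the medium changes, since a dilute buffer may need far less salt.

2. Dissolve the dye at 0.1 mM in 1 M ascorbic acid at pH 4, and add 3 nm platinum nanoparticles to about 8 µM platinum. Then add 25 µL of 1 M sodium iodide per millilitre of final mixture, giving 25 mM. Adjust this amount if your plateau lies elsewhere.

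3. Let the particles form quickly, and give every vial the same temperature history. Do not heat and slowly cool them. Annealing grows larger crystals and can cost roughly tenfold in activity, probably partly through lost surface area. Fluorescence falls much less, so it cannot stand in for a rate.

4. Purge with nitrogen, stir under white light at 100 mW/cm², and sample the headspace.

5. Run a matched vial with water in place of the iodide solution.

6. Filter a reacted suspension and test both fractions. Activity should need assembly and remain with the solid.

The amounts and the annealing penalty rest on limited work with one dye family, so replicate your vials and trust your own titration over the recipe.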